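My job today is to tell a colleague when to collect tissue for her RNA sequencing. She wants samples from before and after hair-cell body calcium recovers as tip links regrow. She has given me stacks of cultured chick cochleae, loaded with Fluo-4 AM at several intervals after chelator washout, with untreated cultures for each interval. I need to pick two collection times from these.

I can't time a recovery unless I can see the initial drop. The top of the soma stays lit without transduction, apparently from dye held in organelles despite short room-temperature loading, so using it could make cells seem recovered from the outset. I'll reslice each cell and take mean intensity from halfway down to just inside the bottom, keeping below any puncta by one rule throughout. Each interval gets normalized to its own controls. I expect to start at around half, and I'll choose her times from where that basal signal climbs back.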